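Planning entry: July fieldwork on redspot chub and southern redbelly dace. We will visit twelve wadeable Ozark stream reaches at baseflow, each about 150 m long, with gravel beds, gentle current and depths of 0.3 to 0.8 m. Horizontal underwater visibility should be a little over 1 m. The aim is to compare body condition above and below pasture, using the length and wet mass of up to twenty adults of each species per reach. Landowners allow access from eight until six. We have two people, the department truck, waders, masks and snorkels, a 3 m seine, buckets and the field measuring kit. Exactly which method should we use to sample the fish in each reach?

Wet mass requires fish in the hand, so snorkel observation cannot supply the data, and a metre of visibility would make stalking individuals with nets slow work. Gravel, gentle current and water below waist depth suit two people with a short seine. The point deserving scrutiny is whether seined fish fairly represent the adults present.

The strongest objection concerns the chub. Large adults are quick and use cover, so a 3 m net could take mainly the small or weak ones, and cattle-trampled banks could change which fish escape. But the comparison is mass at a given length, which tolerates size selection provided the length ranges overlap. A false pasture effect would need escape to depend on plumpness at the same length, and to do so differently above and below pasture. That is a stretch when fish are being cornered against a bank. Missed fish chiefly cost sample size, and 150 m offers room for repeated hauls towards a target that is only a ceiling.

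Daylight access is no serious handicap either. Both species are active by day, dace school in pools and margins, and visibility this modest gives little long-range warning of the net. Block nets and depletion passes would serve an abundance estimate that nobody has requested.

Mass itself is more vulnerable. Guts fill through the day, particularly in grazing dace, so always working upstream sites first could manufacture a difference. Some July fish may still carry ripe gonads, but closely timed visits to the two kinds of reach should largely even that out.

Use the 3 m seine. Work upstream through each reach, making short downstream hauls through pools and runs, lead line on the gravel, and landing against the bank. Measure and weigh up to twenty adults per species, releasing them behind you. Balance above- and below-pasture visits across dates and times of day. I am confident in the method, although some reaches may yield fewer than twenty chub.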